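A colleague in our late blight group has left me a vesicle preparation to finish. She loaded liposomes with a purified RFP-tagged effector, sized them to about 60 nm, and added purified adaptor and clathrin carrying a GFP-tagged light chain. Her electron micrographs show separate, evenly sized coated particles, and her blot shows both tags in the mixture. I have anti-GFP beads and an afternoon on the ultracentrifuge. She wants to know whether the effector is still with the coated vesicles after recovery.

Most people would clear the mixture briefly, pellet at 100,000 × g and capture from that pellet, and that is right here.

I would choose differently with infected leaf extract. There, effectors co-purify mainly from the 30,000 × g pellet, probably because plant clathrin lingers on vesicles as far as the larger early endosomes. But this tube was assembled from purified parts around uniformly small liposomes. It contains no endosomes, so particle size is a sound guide to the spin.

1. I'll keep everything in her assembly buffer, without detergent, and set aside some input.
2. I'll remove aggregates with a short, low-speed spin, then centrifuge the supernatant at 100,000 × g for an hour. I'll save the final supernatant to account for free effector.
3. I'll resuspend the pellet gently, bind it to anti-GFP beads, wash in the same buffer and elute.
4. I'll blot matched proportions of input, supernatant, unbound material and eluate. From these I'll calculate the share of input effector recovered and the effector signal divided by captured clathrin.
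5. I'll process loaded liposomes without clathrin to see whether they stick to the beads. I'll also mix effector with adaptor and clathrin but no lipid, to check for direct binding to the coat.
6. I'll confirm that the fluorescent particles stain with FM4-64, then treat a portion of the loaded beads with Triton X-100. Effector held by a membrane should be released while the bait stays bound.

If effector comes down with the coated liposomes and both binding controls are clean, I can tell her that it remains associated. Should she want to say it is enclosed, I'll add protease with and without detergent. Enclosed protein should survive until the membrane is dissolved.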